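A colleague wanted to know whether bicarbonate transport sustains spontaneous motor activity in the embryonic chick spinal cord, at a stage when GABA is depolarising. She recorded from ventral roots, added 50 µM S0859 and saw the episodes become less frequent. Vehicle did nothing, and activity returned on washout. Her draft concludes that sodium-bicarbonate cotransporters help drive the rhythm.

The conclusion is premature. At 50 µM, S0859 can abolish postsynaptic GABA-A responses within minutes while sparing glutamatergic currents, which could itself slow this rhythm. Vehicle and washout cannot exclude that. Evidence for the block is limited to culture, so she should puff isoguvacine onto voltage-clamped cord neurons in tetrodotoxin and compare conductance before and during treatment. If it falls, she should see whether an equal block by gabazine also slows the episodes. Crediting the transporter requires a manipulation, such as knockdown, that reproduces the slowing with GABA-A conductance intact.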